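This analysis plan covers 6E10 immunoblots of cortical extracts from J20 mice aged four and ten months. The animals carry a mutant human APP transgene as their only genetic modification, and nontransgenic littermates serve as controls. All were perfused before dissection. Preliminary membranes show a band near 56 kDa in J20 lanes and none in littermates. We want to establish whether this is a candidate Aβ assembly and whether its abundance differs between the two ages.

A band missing from wild-type brain could arise from any transgene the experimental animal carries. This matters when mice express both human APP and human tau, because limited evidence suggests that tau-only lysate can give a 6E10 band near 55 kDa, perhaps by cross-reaction. Such models need a tau-only control. J20 mice have no human tau, so that control is unnecessary and nontransgenic littermates are the appropriate comparison.

We will proceed with the standard design. Each gel will carry equal protein from both ages, matched littermates and synthetic Aβ. A secondary-only duplicate will check for IgG heavy chain near 50 kDa. An APP C-terminal blot will help identify APP fragments, including C99 near 12 kDa, and we will test whether Aβ40 or Aβ42 end-specific antibodies recover the 56 kDa species.

A band that requires 6E10 and is absent from littermates will be treated as APP-transgene dependent, and reported as an Aβ assembly if those checks support it. Intensities within the linear range will be normalised to total protein and compared between ages.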